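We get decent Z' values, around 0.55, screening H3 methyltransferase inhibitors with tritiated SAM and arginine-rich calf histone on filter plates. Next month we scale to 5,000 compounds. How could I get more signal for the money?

I'd change the substrate first. Arginine-rich calf histone can be mostly H4, H2A and H2B, so H3 may be only a small part of what you add. A 15% gel beside recombinant H3 will show roughly how much your lot has. That H3 is also already methylated, heavily so at K9 and K27, leaving fewer sites for your label. A defined, unmethylated substrate often gives more counts with less enzyme.

The best choice depends on your enzyme:

- For G9a, GLP or SETD7, use an H3 tail peptide spanning the target lysine, starting around 1 to 5 µM. Short peptides need phosphocellulose or biotin capture, as they precipitate poorly with TCA.
- For DOT1L or the NSD family, use nucleosomes, at roughly 0.1 to 0.5 µM. PRC2 also does well on them.
- If you want to keep your present precipitation and wash protocol, try recombinant H3 at about 1 µM.

Run one pilot plate comparing your current material with titrations of the new substrate, including no-enzyme and no-substrate wells. Choose on cost per well at an acceptable Z'.

Then tune the expensive part, the SAM. Keep total SAM near its Km so you still find competitive inhibitors, and reduce any cold SAM in favour of labelled before raising the total. Extend the incubation as far as it stays linear, with under 10 to 20% of either substrate consumed, and try halving the volume. Store the label in small aliquots, since it degrades with repeated thawing. Adding 0.01% Tween 20 limits both enzyme losses and aggregator hits.

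A biotinylated peptide with streptavidin SPA beads or FlashPlates removes the washes and suits 384 wells, but price it first. Five thousand compounds is only about 63 plates in 96-well format, or 16 in 384.

A Z' of 0.55 is already screenable, so if the pilot shows no gain, go ahead with a single lot of your histone, reported by mass as mixed core histones, and confirm hits on a defined H3 substrate. Before scaling, check DMSO tolerance, an SAH dose response, and Z' on full plates over two or three days.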